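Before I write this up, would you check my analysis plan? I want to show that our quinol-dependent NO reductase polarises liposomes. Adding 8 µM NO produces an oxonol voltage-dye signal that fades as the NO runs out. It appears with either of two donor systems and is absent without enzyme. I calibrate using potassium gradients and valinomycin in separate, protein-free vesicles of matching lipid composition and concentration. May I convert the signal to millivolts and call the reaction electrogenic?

Yes, proceed as planned. Valinomycin misleads when it contacts a working reductase and inhibits it, masking the speed-up expected from uncoupling. Such rate comparisons require ionophore checks in detergent, a non-inhibitory protonophore alone and matched low NO. Your valinomycin only touches protein-free standards, so it has no enzyme to inhibit.

Calculate each standard's potential with the Nernst equation, about 59 mV per tenfold potassium gradient at 25 °C. Plot dye response against voltage and read your signal within that range. Report the estimate as evidence of electrogenic turnover, without claiming proton pumping.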